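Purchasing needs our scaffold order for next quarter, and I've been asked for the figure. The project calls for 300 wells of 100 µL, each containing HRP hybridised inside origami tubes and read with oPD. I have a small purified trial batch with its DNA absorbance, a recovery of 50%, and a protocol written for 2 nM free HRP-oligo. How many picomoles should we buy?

DNA absorbance tells me how many tubes I have, including empty ones, and says nothing about their catalytic rate. Ordering for 2 nM could therefore leave us badly short. Even with four capture strands, tubes at pH 5 can give only a fifth of the free oPD rate, and TMB fares worse. Well-loaded closed cages can instead reach roughly tenfold higher turnover with ABTS at pH 7.5. The evidence points both ways without a tested explanation, so my trial batch should decide.

I'll assay 0.2–80 nM in our buffer beside 2 nM conjugate mixed with non-capturing origami. A mock loading without capture strands will reveal leftover enzyme. Blank-corrected initial slopes give r, the per-mole tube rate over the per-mole conjugate rate, which I'll confirm on another loading.

The wells require (2/r) × 100 × 300 / 1000 = 60/r pmol, or 120/r pmol of scaffold at our recovery. That means 120 pmol if r is 1, but 600 if it is 0.2, before pilots and repeats. If purchasing can't wait, I'll label 600 a provisional downside estimate.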